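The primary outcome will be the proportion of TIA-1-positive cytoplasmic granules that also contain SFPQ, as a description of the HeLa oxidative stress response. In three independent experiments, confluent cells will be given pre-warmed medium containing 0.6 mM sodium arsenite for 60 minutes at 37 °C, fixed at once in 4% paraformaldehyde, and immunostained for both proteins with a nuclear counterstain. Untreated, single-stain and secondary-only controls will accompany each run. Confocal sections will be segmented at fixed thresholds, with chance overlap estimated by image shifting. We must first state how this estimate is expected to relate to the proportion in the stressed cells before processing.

Let's start with what this method relies on. Formaldehyde fixation and immunostaining work best on protein-rich structures in thin cells, where crosslinking traps the components before they can leave. Stress granules have no membrane and exchange proteins quickly, so could fixation change what we find in them? For small, fragile condensates it can. But an hour of 0.6 mM arsenite gives HeLa cells large granules, dense in protein and RNA, which formaldehyde preserves well. We also fix at once, leaving no recovery period. Since we score each granule as positive or negative, a modest change in SFPQ content would affect only borderline granules.

The method also assumes that we can distinguish the granule's signal from its surroundings. SFPQ is mostly nuclear, so nuclear glare or diffuse cytoplasmic staining could create false overlap. Here the granules are roughly a micrometre or more across, confocal sections reject most out-of-focus light, and the counterstain lets us exclude nuclei. Single stains check bleed-through, and image shifting, kept within the cytoplasm, estimates coincidence. Any remaining error should mainly involve faint granules or those touching the nucleus.

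We can therefore state that the chance-corrected estimate should approximate the proportion of TIA-1 granules containing SFPQ in the stressed cells just before fixation, with no large processing bias expected in either direction. Here, containing SFPQ means being enriched above our fixed threshold, so trace amounts will go uncounted. We can proceed as planned.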